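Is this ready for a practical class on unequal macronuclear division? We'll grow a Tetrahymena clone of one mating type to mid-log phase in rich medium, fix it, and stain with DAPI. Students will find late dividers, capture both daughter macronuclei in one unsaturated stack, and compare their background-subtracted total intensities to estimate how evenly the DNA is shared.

Best answer: Variation between slides is no concern, since each comparison is made within one stack.

You are using brightness to compare amounts, which fails if the things compared stain differently per unit of material. Tetrahymena has a likely example. Its Pdd1p heterochromatin bodies look dim with DAPI, for unknown reasons, yet anti-DNA antibody staining suggests that they concentrate DNA.

Those bodies, though, form in the new macronuclei that develop during conjugation. A well-fed culture of one mating type isn't conjugating, so it has none. Your students will be comparing two halves of the same vegetative nucleus, with the same kind of chromatin.

Run it with DAPI as written. Have them outline each daughter macronucleus, leave out the micronuclei, and express each total as a fraction of the pair's sum.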